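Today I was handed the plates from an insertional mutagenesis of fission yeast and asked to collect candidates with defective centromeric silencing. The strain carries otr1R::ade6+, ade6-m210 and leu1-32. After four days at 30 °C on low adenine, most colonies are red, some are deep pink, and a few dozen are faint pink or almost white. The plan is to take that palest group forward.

Is there any reason not to take the palest? That choice causes trouble when the endogenous allele is ade6-DN/N. There, even clr4∆ stays distinctly pink, and going for white favors other things, including chaperone and transcription mutants. This strain has ade6-m210, in which clr4∆ is faint pink to nearly white. Canonical silencing mutants should be in the very group we meant to collect, so the plan stands.

I will pick the faint pink and almost white colonies together, without trying to split them by shade, since color separates mutant classes poorly in this background. I will restreak them beside the parent and a clr4∆ reporter strain that also has ade6-m210. Shades have not been consistent across laboratories, and that ordinary control will confirm what ours look like.

The usual follow-up then applies. Reporter RT-qPCR will establish that silencing is lost, tlh transcripts will help distinguish general heterochromatin defects from RNAi defects, and H3K9me2 ChIP at dg and tlh will confirm the assignment. I can start picking this afternoon.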